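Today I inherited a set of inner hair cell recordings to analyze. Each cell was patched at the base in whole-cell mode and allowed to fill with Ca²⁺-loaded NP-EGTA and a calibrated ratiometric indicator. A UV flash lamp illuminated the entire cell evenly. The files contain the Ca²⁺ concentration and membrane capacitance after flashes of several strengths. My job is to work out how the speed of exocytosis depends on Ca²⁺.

A cage-filled pipette gives me pause when someone is timing Ca²⁺ as it travels from a small release spot. Fresh chelator entering from the tip probably absorbs the approaching signal, making spread look slow and lopsided. That experiment calls for AM ester loading and unpatched cells.

Here the lamp raises Ca²⁺ everywhere at once, so there is no journey along the cell to distort. The concentration reached is also measured directly. Whole-cell recording suits the job, because I need electrical access for capacitance and benefit from a defined internal solution.

I will proceed with the standard analysis. After checking seal quality and series resistance, I will subtract preflash capacitance and fit the fast rise with ΔC(t) = A[1 − exp(−k(t − d))] for times after the delay d. Here A is the size of the fast component and k is its rate constant. Plotting k and d against postflash Ca²⁺ will answer the question, and I can use the recordings as they are.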